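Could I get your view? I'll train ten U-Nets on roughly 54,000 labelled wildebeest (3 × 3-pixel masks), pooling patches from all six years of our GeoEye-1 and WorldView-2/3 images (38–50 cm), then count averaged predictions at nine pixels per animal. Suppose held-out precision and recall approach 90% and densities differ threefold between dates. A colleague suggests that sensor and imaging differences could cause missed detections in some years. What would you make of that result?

How much would the detector have to miss? To create a threefold difference, recall would need to fall from about 90% in one year to about 30% in another. That is hard to square with your held-out performance when all six years and the different sensors contribute to training, and splitting the existing scores by year would document it. Pixel size shouldn't distort the count much either, since the networks learn the same nine-pixel mask at every resolution. Imaging differences might plausibly shift counts by roughly 10–20%, far short of threefold. I'd read this as a real difference in wildebeest density within the imaged areas on those dates, as expected of migrating herds.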